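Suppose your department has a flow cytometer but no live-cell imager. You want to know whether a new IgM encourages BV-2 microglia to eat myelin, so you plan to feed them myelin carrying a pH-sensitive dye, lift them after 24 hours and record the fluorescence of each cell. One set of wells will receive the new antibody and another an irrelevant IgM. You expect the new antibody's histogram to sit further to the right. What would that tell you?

It would tell you that the two samples differ, but you could not say which one had moved. A control IgM can make microglia dimmer than they would be with buffer alone. This happens with ChromPure Human IgM in BV-2 cells and primary rat microglia given pHrodo-labelled rat myelin for a day in low serum. Your instrument is different, and your product may be too, but you are reading the same sort of signal, so you have good reason to check.

The essential move is to put a third condition on every plate: cells and myelin with vehicle. Match the buffer in all three conditions and the dose in the two antibody conditions. Supply complement, say with 0.5% serum that has not been heat-inactivated.

At 24 hours, harvest all wells in the same way, gate on live single cells and record mean fluorescence at fixed settings. Subtract the background from cells given no myelin. Call the results T for test, C for control IgM and V for vehicle.

Now look at what your two histograms were giving you. T/C equals T/V divided by C/V. Imagine that the control leaves three quarters of the basal signal and your antibody changes nothing. One divided by three quarters is about 1.33, and you would announce a one-third increase that never occurred.

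So run at least three independent experiments and form all three ratios within each. For each ratio, take logarithms, calculate the mean and its t-based confidence interval, and transform back. Report them all. C/V shows whether your control shifted the baseline, T/V tests stimulation, and T/C addresses specificity.

You may conclude that the antibody stimulates uptake once the whole T/V interval is above 1, and that it does so specifically once the T/C interval clears 1 as well.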